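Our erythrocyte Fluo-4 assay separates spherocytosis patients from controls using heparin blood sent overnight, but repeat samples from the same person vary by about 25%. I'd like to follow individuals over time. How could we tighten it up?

I'd standardize the shipping first, using chilled CPDA (citrate-phosphate-dextrose-adenine) tubes, and express each result relative to a control that traveled with it. My best bet is that transit causes much of your 25%. In heparin at room temperature, red cells lose ATP and become leaky to calcium, raising the resting signal, and spherocytes may deteriorate faster. Cold slows this, and CPDA supplies glucose, giving some protection if cooling fails. The benefit may not hold in every lab, so check it as below before switching.

Use full tubes and the same draw time, ship at about 4°C with a logger and no direct contact with ice packs, and assay at a fixed interval, such as 24 ± 2 hours. Ideally, pair each patient with the same healthy donor every time. Confirm that your groups still separate, since shipping stress may contribute to the difference.

Dye loading is the next suspect, as Fluo-4 has no internal correction for it. Count the cells and fix the conditions, for example 5 µM dye at 0.1% hematocrit for 60 minutes at 37°C, in buffer containing glucose and 1.5 mM calcium. Restoring calcium after citrate can cause a brief overshoot, so let the signal plateau. Use single-use aliquots from one dye lot and keep the interval between washing and reading constant. An ionomycin tube is a useful check, but only normalize to it if that improves repeatability.

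If you use flow cytometry, set the gain against beads each day, run triplicates, and subtract the unstained median. Also track the percentage of bright cells, and record reticulocytes, infections and transfusions, since some changes will be real.

To find where the effort will pay, take three patients and three controls, load each sample three times independently, and compare heparin and CPDA aliquots held cold or at room temperature for 0, 24 and 48 hours. Repeat weekly for three weeks. Disagreement between loadings points to technique, differences between aliquots point to storage, and what remains between weeks is biology plus run variation.

If 25% is your coefficient of variation, two results must differ by roughly 70% to be convincing, whereas at 10% about 28% will do. If it stays high, average three baseline visits and bring patients in for fresh draws, or follow them with ektacytometry and reticulocyte counts alongside.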